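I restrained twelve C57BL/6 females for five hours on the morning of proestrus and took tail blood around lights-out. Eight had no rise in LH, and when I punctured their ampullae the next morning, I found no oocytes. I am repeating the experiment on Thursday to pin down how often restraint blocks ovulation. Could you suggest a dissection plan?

Search both oviducts from end to end before scoring any mouse as anovulatory. Some stressed mice with flat evening LH have oocytes beyond the ampulla, apparently because they ovulated early, so ampullary counts can overestimate blockade.

On Thursday, remove the oviducts intact. Wherever an ampulla is unswollen or empty, tease the entire tube open in buffered saline, recording oocyte number and position. Oocytes further down suggest early ovulation, while two fully searched, empty oviducts mean none was detected by collection. For your first eight mice, conclude only that normally timed ovulation was disrupted.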